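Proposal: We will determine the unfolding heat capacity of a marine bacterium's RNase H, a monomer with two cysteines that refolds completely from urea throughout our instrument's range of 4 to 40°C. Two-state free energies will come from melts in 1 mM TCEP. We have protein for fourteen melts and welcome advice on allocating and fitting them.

Review: Irreversibility is the customary objection, but complete refolding answers it. I am more concerned that one unfolding model is presumed throughout. A wrong constraint pushes its error into whatever remains adjustable, as when fixing a misplaced root on an evolutionary tree forces branch durations that contradict their mutation counts. Here ΔCp would absorb any departure from two states, and an artefact would be published as thermodynamics.

In wild-type E. coli RNase H, apparent ΔG plateaus below 15°C, biasing ΔCp low. This unexplained effect requires one cysteine and survives reducing agent. Your enzyme may differ, so test the actual construct, since a cysteine-free substitute could mislead. Run duplicates at 4, 10, 15, 21, 27, 33 and 40°C. Fit the upper five and compare the coldest two with the extrapolation. Keep them if they agree; exclude and report them if they deviate systematically beyond replicate and prediction uncertainty.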